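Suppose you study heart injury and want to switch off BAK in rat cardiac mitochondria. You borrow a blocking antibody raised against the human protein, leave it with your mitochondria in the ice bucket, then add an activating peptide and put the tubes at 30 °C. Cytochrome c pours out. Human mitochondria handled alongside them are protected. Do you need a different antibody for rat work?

You cannot tell yet. Rat BAK may bind slowly in the cold, perhaps because a loop must move to uncover the epitope. Once the peptide arrives, activation races against binding, and release is irreversible. Your human control says nothing about the rat binding rate. So give the antibody a head start: try 0.1 mg/mL for 30 minutes at 30 °C, and only then add peptide. Include warmed tubes without peptide, with and without antibody. The evidence for this is narrow, so check by native gel shift that binding improves along with protection.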